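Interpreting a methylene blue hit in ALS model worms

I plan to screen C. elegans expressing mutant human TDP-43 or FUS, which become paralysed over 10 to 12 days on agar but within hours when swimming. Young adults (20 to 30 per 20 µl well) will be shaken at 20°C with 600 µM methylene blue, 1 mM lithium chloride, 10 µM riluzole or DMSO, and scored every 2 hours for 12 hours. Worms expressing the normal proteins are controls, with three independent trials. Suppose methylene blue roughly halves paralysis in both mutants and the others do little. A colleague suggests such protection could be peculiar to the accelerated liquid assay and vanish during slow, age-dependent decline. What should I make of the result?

Let's start with what swimming changes. It imposes sustained demand on the motor system, so animals whose neurons are already compromised fail within hours. Methylene blue can shuttle electrons and alter cellular stress responses, so we can imagine it relieving a temporary energy or oxygen shortage in the well without touching the slow disease process. That is the strongest version of your colleague's concern.

For that to explain the hit, most of the paralysis would have to arise from a liquid-specific injury unrelated to the decline on agar. But the same mutant proteins produce paralysis in both settings, and the worms expressing normal proteins tell us whether the wells themselves are harmful. Small, shaken volumes also make severe oxygen shortage unlikely. Provided those controls keep swimming, the simpler reading is that exercise exposes an existing weakness early. Mitochondrial and protein-handling stress are plausible contributors on both timescales, so we have no particular reason to expect protection to vanish.

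We might also ask whether 600 µM dye just provokes movement. To halve paralysis, it would have to keep many failing animals moving over repeated observations, which is a lot to ask of brief irritation. The nominal concentration is high, but the cuticle limits uptake, so it doesn't imply a similar concentration in neurons. The weak results with lithium and riluzole, each at one dose, tell us little about the assay's validity.

We should therefore treat methylene blue as a real suppressor of mutant TDP-43 and FUS motor dysfunction in this assay, with some protection during ageing more likely than none. Twelve hours of swimming cannot establish its size or show that neurons are preserved. The natural next step is a lower, chronic dose range on agar, scoring paralysis over 10 to 12 days along with motor neuron integrity.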